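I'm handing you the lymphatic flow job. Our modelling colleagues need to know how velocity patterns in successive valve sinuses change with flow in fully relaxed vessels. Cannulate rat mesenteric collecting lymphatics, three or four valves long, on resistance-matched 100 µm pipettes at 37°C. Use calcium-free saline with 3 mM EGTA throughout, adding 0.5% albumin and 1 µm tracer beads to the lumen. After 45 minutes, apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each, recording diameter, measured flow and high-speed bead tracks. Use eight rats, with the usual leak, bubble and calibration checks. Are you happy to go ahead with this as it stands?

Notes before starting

The modellers want sinus velocity fields in a passive vessel, so I need flow to change while the geometry stays reasonably steady. Calcium-free saline with 3 mM EGTA for 45 minutes should abolish both tone and phasic contractions. Losing the endothelial flow response is no drawback when full relaxation is the condition requested.

My first question is whether the pressure steps also change distension. All three pairs average 3 cmH₂O, and matched pipettes keep the middle of the segment near that value. The upstream sinuses will see slightly more pressure and the downstream ones slightly less, but the pipettes take part of the drop and diameter is being recorded. Their resistance also means I cannot infer flow from the nominal gradient, which is harmless because flow is measured directly.

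Could the valves spoil the comparison? With several in series, a closed one would stop everything. But both nonzero gradients push forwards, and these valves tend to sit open at low distending pressure. At 3/3 there should be no net flow whatever the leaflets do, which gives me a baseline for drift and Brownian motion. Two minutes per step is ample, since viscous flow in a tube this narrow settles in well under a second and the passive wall follows quickly.

Prolonged calcium removal could loosen endothelial junctions, so I wonder about fluid or beads escaping. Seepage across an intact wall at these pressures should be tiny beside the axial flow, and the leak check would catch a tear or open branch. The 1 µm beads are small relative to the sinuses and settle far too slowly to distort tracks over two minutes, while albumin limits sticking.

None of this gives me a reason to alter the protocol. Eight rats is sensible for a descriptive dataset with each vessel compared against itself. I am confident it will deliver what the modellers need, and I will go ahead as written.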